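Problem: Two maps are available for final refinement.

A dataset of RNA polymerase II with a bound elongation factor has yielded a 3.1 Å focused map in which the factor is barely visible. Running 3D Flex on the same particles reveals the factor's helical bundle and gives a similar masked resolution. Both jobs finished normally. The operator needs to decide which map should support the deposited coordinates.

Choosing by appearance and masked resolution can miss overfitting, because masking removes solvent where the shared deformation model may have left correlated noise. Recalculate both half-map Fourier shell correlations unmasked, out to Nyquist. If the flexible map alone shows a high-frequency bump, plateau or climb, reserve it for the mobile factor. Filter it well short of the affected resolutions, dock the factor with restraints, and leave side chains uninterpreted. Refine the complete coordinates against the focused map. If the curve instead settles near zero, the improved map is usable to its local resolution.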